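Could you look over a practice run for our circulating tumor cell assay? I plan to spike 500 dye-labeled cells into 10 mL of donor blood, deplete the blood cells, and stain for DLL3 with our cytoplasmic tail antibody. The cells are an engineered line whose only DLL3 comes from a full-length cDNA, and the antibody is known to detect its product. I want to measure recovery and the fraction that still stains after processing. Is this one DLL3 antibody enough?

Yes, it is enough. A second antibody earns its place when a patient's tumor cells are plentiful but tail-negative. Such a tumor can still respond to tarlatamab, most likely through a splicing change that spoils tail recognition and leaves the extracellular binding site intact. Your cells make all their DLL3 from a full-length cDNA whose product the antibody recognizes, so there is no alternative tail for it to overlook.

Process the spiked blood alongside an unspiked tube. Keep some engineered cells unprocessed as a staining reference, and include a DLL3-negative line to set background. Fix everything in 0.5% paraformaldehyde for 10 minutes and use identical intracellular staining conditions, starting at 0.375 μg/mL of antibody and titrating as needed.

Recovery is the number of dye-labeled cells found divided by 500. The staining fraction is the number of those cells positive for DLL3 divided by the number recovered. If it falls below the unprocessed reference, examine cell damage, permeabilization and imaging settings.

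Go ahead with the tail antibody alone.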